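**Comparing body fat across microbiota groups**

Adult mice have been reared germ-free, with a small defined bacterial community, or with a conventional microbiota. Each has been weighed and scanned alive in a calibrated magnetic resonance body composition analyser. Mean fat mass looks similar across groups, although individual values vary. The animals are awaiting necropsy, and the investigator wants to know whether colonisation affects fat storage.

**Problem:** Matching readings can hide leaner germ-free animals. Their enlarged caecum appears to register partly as fat, contributing anywhere from a few percent to roughly half of the value.

**Ineffective fixes:** Calibration ignores gut contents, subtracting caecal weight corrects only body weight, and the error is too erratic for a standard deduction. Scanning carcasses after caecum removal can inflate conventional readings.

**Solution:** Use weighed fat depots as the primary outcome.

1. Have one operator weigh the animal, then take out and weigh the full caecum.
2. Have another, blind to group and caecal size, excise and weigh the interscapular brown, inguinal white and visceral white depots using fixed landmarks.
3. Model each as depot grams = intercept + group effect + slope × size. For size, use live lean mass or body mass minus full caecum.

**Verification:** Support comes mainly from young chow-fed males, so plot your own scanned fat against summed depots. Higher or more scattered germ-free points suggest interference. If dissection is impossible, report that the scans cannot establish similar fat mass.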